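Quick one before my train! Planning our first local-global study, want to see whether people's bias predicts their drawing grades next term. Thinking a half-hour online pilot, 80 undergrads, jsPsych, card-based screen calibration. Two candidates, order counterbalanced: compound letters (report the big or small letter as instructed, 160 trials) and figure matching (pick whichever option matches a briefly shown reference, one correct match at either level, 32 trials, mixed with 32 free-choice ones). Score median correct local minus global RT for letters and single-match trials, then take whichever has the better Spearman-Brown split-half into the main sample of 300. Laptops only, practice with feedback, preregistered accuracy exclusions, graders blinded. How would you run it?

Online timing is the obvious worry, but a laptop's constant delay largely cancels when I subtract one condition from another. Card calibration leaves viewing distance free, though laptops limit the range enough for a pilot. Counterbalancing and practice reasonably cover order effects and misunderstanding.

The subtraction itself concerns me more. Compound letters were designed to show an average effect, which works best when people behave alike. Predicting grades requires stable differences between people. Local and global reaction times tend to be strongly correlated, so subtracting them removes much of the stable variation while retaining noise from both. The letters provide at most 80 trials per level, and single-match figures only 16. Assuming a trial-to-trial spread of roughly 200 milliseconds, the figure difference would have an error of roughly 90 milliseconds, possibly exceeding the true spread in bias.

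Trial noise could therefore hand the letters a win, but would that show that their score lasts until next term? Both halves come from one sitting and share that day's alertness, strategy and attentional set. A score can agree closely with itself and still reorder people a week later. Following an instruction to attend to one level also differs from matching without direction, so I cannot assume that the two tasks lose equal amounts over time.

The two weaknesses have different consequences. A stable score that is noisy at 32 trials can be lengthened, and my rough error estimate matters less if people differ widely. A score dominated by the day's state cannot be rescued by more trials in that sitting. Selecting on split-half risks discarding the first kind for the second.

I would bring the 80 students back after about a week and choose by retest correlation, bootstrapping participants for the intervals. I would also score free-choice preference as a third candidate, since it avoids subtracting two noisy times. The score that best preserves people's ranking across sessions goes into the sample of 300.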